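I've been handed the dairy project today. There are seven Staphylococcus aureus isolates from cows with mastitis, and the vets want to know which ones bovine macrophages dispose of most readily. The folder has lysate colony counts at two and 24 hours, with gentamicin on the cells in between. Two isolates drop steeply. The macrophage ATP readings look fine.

Those two might be getting out alive and dying in the drug. A well-averaged ATP signal wouldn't tell me.

I'll repeat this, washing twice and going antibiotic-free for the final two hours, then plating each well's entire supernatant (S) and lysate (L). If S/(S+L) is high, I can't call that isolate readily cleared.

Could S just reflect growth outside? Turbidity could miss early divisions, so I'll take timed colony counts from each isolate's macrophage-free supernatant and shorten the interval if they climb within it.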